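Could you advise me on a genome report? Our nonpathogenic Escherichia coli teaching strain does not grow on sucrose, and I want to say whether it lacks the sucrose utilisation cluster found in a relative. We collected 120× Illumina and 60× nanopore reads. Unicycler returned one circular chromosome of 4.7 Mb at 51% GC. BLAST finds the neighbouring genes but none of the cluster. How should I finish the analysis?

Your existing assembly is a sound basis for the report. Hybrid assemblers can drop whole clusters when very high or very low GC leaves gaps in the short-read graph they start from. At 51% GC, your strain is well within the range that Illumina libraries represent well, so that concern gives you no reason to reassemble.

Proceed with the ordinary locus comparison. Take the relative's cluster with several kilobases on each side and align it to your assembly at the nucleotide level, which avoids relying on gene annotation. Confirm that the two flanks meet in your chromosome, or identify whatever lies between them.

Then view the nanopore reads mapped at that position. Experience with hybrid completeness varies among labs, and this quick look checks your own case. Reads should run continuously from one flank into the other, and mapping them to the relative should leave the cluster itself uncovered.

If so, report the cluster as absent, giving the junction coordinates and assembler version. That would be consistent with the failure to grow on sucrose.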